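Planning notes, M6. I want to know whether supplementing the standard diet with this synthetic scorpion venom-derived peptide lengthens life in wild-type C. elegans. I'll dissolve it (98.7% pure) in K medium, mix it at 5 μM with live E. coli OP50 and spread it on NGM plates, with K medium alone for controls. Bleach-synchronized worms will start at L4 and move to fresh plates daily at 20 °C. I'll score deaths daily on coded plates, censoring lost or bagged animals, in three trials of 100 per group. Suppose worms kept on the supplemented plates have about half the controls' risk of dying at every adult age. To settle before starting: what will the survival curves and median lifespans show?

The supplemented worms' survival curve will lie to the right of the control curve, and their median lifespan will be modestly longer, by roughly 2–4 days or 10–20%. It will come nowhere near doubling.

Halving the risk at every age makes treated survival the square root of control survival. When 50% of controls are alive, about 71% of treated worms will be. The treated median falls on the day when 25% of controls remain, and when controls are down to 10%, about 32% of treated worms will survive. Both curves will start flat and then fall steeply, without crossing.

The gain in days is limited because mortality rises quickly with age. If it doubles roughly every three days, halving it buys about three days. A control median of around 18 days from L4 would then become about 21. With 100 worms per group, even after ordinary censoring, a hazard ratio of 0.5 should be readily detected by a log-rank test in each trial, and daily scoring will resolve the shift.

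The OP50 are alive, so they could break down the peptide or change their own metabolism in response to it. Would that alter the answer? It would matter if I were claiming that intact peptide acts directly on worm tissues. My question is whether adding it to the standard diet lengthens life, and live OP50 is part of that diet. A benefit that passes through the bacteria is still a benefit of supplementation, and the same halved risk gives the same curves by either route. The vehicle-matched plates are the right comparison.

I'll run the design as planned and report Kaplan–Meier curves, medians and the hazard ratio, stratified by trial. The expected conclusion is that supplementing live OP50 with 5 μM peptide extends wild-type median lifespan by a few days at 20 °C.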